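# Conjunctival outgrowths still stain for MUC5AC after full-size protein has nearly vanished

When culturing conjunctival goblet cells, it is natural to take positive staining as proof of mucin production. But human bulbar explant outgrowths on plastic in keratinocyte serum-free medium still contain MUC5AC-positive and PAS-positive cells at day 14, when full-size MUC5AC is nearly absent from lysate blots. The transcript falls from fresh-cell levels by about three orders of magnitude in roughly a week and is undetectable by day 14. Lectin-reactive mucin is still released, although storage and secretion both decline between days 7 and 14. A smaller MUC5AC form also remains detectable in secreted material.

The cause isn't established. Goblet cells may dedifferentiate into cells that stain but make little MUC5AC, or squamous overgrowth may dilute a few working goblet cells. Either way, measure the culture's output.

1. Blot for full-size MUC5AC, which reveals near-total loss in cultures that still stain. Use each donor's fresh dispase-isolated cells as the reference for outgrowths at days 7 and 14. Run reduced lysates at 12 µg protein per lane on a 3–8% Tris-acetate gel, and quantify the smear around 500 kDa per microgram loaded. Don't substitute the smaller MUC5AC bands, MUC2 or MUC6, which don't reliably follow their falling transcripts.

2. Follow MUC5AC mRNA against fresh cells. RT-qPCR normalized to CYC1, ATP5B, RPL13A and TOP1 works for this.

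3. To follow storage and secretion, a UEA-1 enzyme-linked lectin assay works. Measure lysate and supernatant separately on days 7 and 14, dividing by total protein. Secretion can exceed storage while both fall. The assay neither identifies MUC5AC nor proves new synthesis.

4. Treat staining as supporting evidence. Fading intensity and shrinking clusters may track the decline better than the mere presence of positive cells, although this is less certain.

Start with the blot in similar cultures too. Whether the mismatch occurs with serum, on hydrogels, under stimulation, beyond day 14 or after grafting isn't established, so don't assume staining is reliable there. Staining remains useful for locating positive cells and seeing their shape.

To check your own system, count the MUC5AC-positive fraction and run RT-qPCR on one donor's fresh cells and day-14 sister wells, including a no-primary-antibody control for the staining. If the transcript falls far more than the stained fraction, staining overstates production.

Pass thresholds aren't established, so report how much full-size protein remains relative to fresh cells. If it has nearly vanished, don't conclude that the culture has maintained MUC5AC production, even when it still stains and releases mucin.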